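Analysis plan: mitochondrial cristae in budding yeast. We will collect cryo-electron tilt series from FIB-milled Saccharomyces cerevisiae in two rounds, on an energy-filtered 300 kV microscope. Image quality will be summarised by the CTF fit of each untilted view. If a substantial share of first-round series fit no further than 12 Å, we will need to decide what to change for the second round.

We will respond to poor fits by measuring local thickness and favouring thinner areas, with dose per image held constant. In untilted images of Dictyostelium lamellae, thinner areas fit further, and increasing dose from about 1 to 9 e⁻/Å² improves the confidence score while leaving fit resolution largely unchanged. We take this as our starting expectation for yeast. Funding extra dose through 5° or 10° increments also degrades lamella alignment.

For every first-round series, CTFFIND4 will be run on the motion-corrected image at effective zero tilt, accounting for pretilt. Score and resolution will be separate outcomes. Thickness will be measured in IMOD after patch tracking and reconstruction, and resolution will be plotted against it within groups of similar defocus. An absent trend would prompt a review of fit settings, drift and contamination, and a two-dose comparison at matched thickness, before any milling change.

We expect thinner areas to fit further, with considerable scatter. On that result, round two will trial a few thinner lamellae beside the standard ones and prioritise mitochondria in already thin areas, imaged dose-symmetrically over ±60° from the pretilt in 3° steps at about 3.2 e⁻/Å².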